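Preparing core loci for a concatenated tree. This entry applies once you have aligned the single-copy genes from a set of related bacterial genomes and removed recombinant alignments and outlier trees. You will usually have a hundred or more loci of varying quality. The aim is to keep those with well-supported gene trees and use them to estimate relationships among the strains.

Running FastTree and keeping loci that average 0.7 looks like the quickest route. However, its supports run so far above IQ-TREE's that you may lose almost nothing where IQ-TREE would remove roughly half.

1. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on each locus. Fast mode and one job per core keep this affordable.
2. Average the internal supports, divide by 100 and start at 0.7–0.75. Count zeros, because omitting them flatters unresolved trees.
3. Recalibrate if you must use FastTree (`-nt -gtr -gamma`, double precision), because it needs a higher cutoff. Match IQ-TREE's decisions on about 50 representative loci, then confirm on others, as this procedure is untested. Conflicting rankings mean you should use IQ-TREE.
4. Plot the scores and count the survivors, since an ineffective filter raises no error. When FastTree accepts nearly all, recheck some in IQ-TREE.
5. Infer the concatenated tree in IQ-TREE with model selection, searching several times to guard against local optima.
6. Compare it with the tree from all screened loci, because filtering does not guarantee accuracy. Log the program, model, cutoff and fraction kept so others can interpret any agreement.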